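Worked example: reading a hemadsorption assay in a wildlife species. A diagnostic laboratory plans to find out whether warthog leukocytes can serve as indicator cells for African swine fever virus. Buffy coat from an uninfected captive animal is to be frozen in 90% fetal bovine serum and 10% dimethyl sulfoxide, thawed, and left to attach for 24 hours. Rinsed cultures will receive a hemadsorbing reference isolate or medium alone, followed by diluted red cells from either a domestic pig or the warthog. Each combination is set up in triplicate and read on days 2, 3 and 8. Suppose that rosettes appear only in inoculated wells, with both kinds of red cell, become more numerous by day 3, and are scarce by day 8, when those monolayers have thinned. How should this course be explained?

Hemadsorption occurs when infected monocytes and macrophages display the viral CD2v protein, which binds red cells. Rosette numbers therefore reflect how many cells are both expressing that protein and still attached at the time of reading.

One concern is that pig red cells might stick to warthog macrophages because they are foreign, through natural antibodies or lectin-like receptors. That should also happen in the medium-only wells, and it would not explain rosettes with the warthog's own red cells. Since both kinds of red cell give rosettes only after inoculation, species mismatch is not a credible explanation.

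A second concern is that thawed primary cells deteriorate over eight days, as do the indicator red cells. Freezing and rinsing remove many granulocytes and lymphocytes, but leave the adherent monocytes that the virus targets, and the early rosettes show that competent cells survived. The uninoculated wells share this history, so they are a fair comparison for ageing. They would have to thin about as much as the inoculated wells for ageing to explain the loss. Some background attrition is likely, but thinning after a rising infection is just what this cytolytic virus produces. The warthog's resistance to disease does not argue against this, because its macrophages can be infected in culture.

The course is best explained as infection followed by cytopathic cell loss. Infected cells display CD2v by day 2, more become positive by day 3 as infection develops and probably spreads, and by day 8 most have lysed or detached, leaving few to carry rosettes. Better-preserved monolayers in the medium-only wells would confirm that attribution. The late scarcity does not indicate viral clearance or a failed assay. These warthog leukocytes can serve as indicator cells for this isolate with either kind of red cell, and days 2 to 3 are the informative readings.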